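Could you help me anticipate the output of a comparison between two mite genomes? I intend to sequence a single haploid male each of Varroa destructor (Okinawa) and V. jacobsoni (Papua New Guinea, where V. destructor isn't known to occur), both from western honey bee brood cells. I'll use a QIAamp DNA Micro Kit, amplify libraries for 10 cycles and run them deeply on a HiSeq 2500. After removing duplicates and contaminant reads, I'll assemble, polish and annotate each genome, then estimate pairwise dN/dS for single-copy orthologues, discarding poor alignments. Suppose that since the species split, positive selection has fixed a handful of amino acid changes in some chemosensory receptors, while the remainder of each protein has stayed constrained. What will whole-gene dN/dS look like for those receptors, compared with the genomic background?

A mite's time in the brood cell, collection and extraction do not alter its inherited substitutions, and deep coverage of a haploid male makes scattered damage or PCR errors easy to exclude. Misidentification deserves a thought because the species look alike, but V. destructor is not known in Papua New Guinea, V. jacobsoni is not expected in Okinawa, and the mitochondrial COI reads will confirm both identities.

The larger issue is that whole-gene dN/dS averages a few selected sites with hundreds of constrained ones, against very little synonymous divergence. As a rough illustration, a 400-codon receptor has 900 nonsynonymous and 300 synonymous sites. Five adaptive changes add about 0.006 to dN. With a background ratio of 0.15, the receptor would score about 0.4 if dS were 0.02, and about 1.3 if dS were 0.005. Those values rest on only one to six synonymous differences.

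The receptors should therefore tend to lie above the genomic background, but often below 1 despite real positive selection. Those with very few synonymous changes may exceed 1 or be undefined, as will some unselected genes. Pooling substitution counts across receptors will be more informative than individual ratios, and demonstrating selection would need polymorphism data or site models with more species.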